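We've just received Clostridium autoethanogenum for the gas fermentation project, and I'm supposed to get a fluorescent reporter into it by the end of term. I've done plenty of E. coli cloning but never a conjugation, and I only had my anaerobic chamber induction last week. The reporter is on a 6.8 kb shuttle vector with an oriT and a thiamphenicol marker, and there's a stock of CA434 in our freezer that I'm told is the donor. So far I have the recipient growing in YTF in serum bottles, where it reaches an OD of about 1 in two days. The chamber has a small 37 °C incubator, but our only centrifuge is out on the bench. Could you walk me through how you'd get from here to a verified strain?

I'd use a plate mating, allowing about three weeks. First check that your reporter works anaerobically, as FAST does, since GFP and mCherry need oxygen.

1. Transform CA434, selecting on 25 µg/mL chloramphenicol. Leave YTF plates and PBS in the chamber for two days, drying the mating plates unsealed and inverted at 37 °C.
2. Grow the donor in LB with chloramphenicol and 50 µg/mL kanamycin to OD 0.4 to 0.6, timing the recipient to reach 0.2 to 0.5.
3. Spin 1 mL of donor on the bench at 3,000 g for three minutes, wash gently with PBS, and bring the pellet inside.
4. Resuspend it in 200 µL of recipient culture, which needs no spinning. Spread 100 µL per dried, antibiotic-free YTF plate and incubate unbagged for 20 hours at 37 °C. Let the mixture dry completely, which probably improves transfer by holding the cells together.
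5. Scrape into 500 µL PBS and spread on YTF with 7.5 µg/mL thiamphenicol, plus 10 µg/mL trimethoprim against the donor. Bag these plates and allow four to seven days.
6. Restreak several colonies twice, then confirm that nothing grows aerobically on LB.
7. Verify by plasmid PCR, 16S sequencing and fluorescence against wild type. Freeze three clones anaerobically in 15% DMSO at −80 °C.

Run several matings and a recipient-only control, because yields can be low. One on fresh agar will check whether drying helps your strain. If nothing appears, check that your replicon suits this species and try a proven vector such as pMTL83151 alongside. Scale up too: spin 40 mL of each culture, sealing the recipient's tube inside the chamber, wash the donor, and combine in about 100 µL.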